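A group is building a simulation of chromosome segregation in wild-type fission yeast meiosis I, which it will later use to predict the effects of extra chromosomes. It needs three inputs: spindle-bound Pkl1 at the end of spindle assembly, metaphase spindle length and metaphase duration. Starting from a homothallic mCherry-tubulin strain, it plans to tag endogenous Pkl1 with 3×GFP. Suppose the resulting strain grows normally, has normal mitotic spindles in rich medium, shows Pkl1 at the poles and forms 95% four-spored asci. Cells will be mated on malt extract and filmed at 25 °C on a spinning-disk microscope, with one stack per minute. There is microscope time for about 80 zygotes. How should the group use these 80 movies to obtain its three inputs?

All three inputs are meant to describe wild-type meiosis I, but only one of them requires tagged Pkl1. Taking everything from 80 tagged zygotes would give paired measurements and the largest sample, provided the tag leaves the meiotic spindle unchanged.

The evidence for that is mostly vegetative. Normal growth and mitotic spindles are persuasive when losing a protein causes obvious mitotic trouble, but fission yeast grows well even without Pkl1. Polar localization shows that targeting works, without showing normal motor activity or turnover. The meiosis I spindle is longer-lived and handles paired homologs, so a partly impaired kinesin-14 could shift its force balance while mitosis looks fine.

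The 95% four-spored asci argue against gross meiotic failure. However, a spindle could be too long, or wait several extra minutes for its attachments, and still deliver four spores. Length and duration are therefore exactly what these checks leave unprotected, and any bias would carry into the predictions for extra chromosomes.

Other worries seem smaller. One stack per minute should resolve a stage lasting many minutes, 25 °C on malt extract suits mating, and modest spinning-disk illumination should be tolerable. The mCherry-tubulin could have its own effect, but some spindle marker is unavoidable. Halving the sample widens standard errors by only about 40%, which is a reasonable price for avoiding a bias that more movies cannot average away.

I would film about 40 zygotes of the mCherry-tubulin parent for metaphase length and duration, and about 40 tagged zygotes for spindle-bound Pkl1 at the end of assembly. The strains should be interleaved across sessions under identical illumination. I would then compare their spindle length curves, treating the Pkl1 value as provisional if they differ appreciably. A meiotic effect of the tag is only a risk, but I am fairly confident that this split is the best use of the time.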